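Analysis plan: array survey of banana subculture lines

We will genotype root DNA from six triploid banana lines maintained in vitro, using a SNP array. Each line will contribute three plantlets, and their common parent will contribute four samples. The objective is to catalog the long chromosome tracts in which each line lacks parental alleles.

Every plantlet will be compared individually with the parent at consistently heterozygous markers. Homozygous tracts spanning adjacent genes will count even when seen once. We will not require concordance, because one noncarrier can eliminate a loss present in most of a line. That effect is known from a single banana line and chromosome screened by RNA-seq, and array calls would face the same veto. For each tract, we will genotype several dozen plantlets to estimate frequency, then test leaves, stem, rhizome and roots of three plants for chimerism.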